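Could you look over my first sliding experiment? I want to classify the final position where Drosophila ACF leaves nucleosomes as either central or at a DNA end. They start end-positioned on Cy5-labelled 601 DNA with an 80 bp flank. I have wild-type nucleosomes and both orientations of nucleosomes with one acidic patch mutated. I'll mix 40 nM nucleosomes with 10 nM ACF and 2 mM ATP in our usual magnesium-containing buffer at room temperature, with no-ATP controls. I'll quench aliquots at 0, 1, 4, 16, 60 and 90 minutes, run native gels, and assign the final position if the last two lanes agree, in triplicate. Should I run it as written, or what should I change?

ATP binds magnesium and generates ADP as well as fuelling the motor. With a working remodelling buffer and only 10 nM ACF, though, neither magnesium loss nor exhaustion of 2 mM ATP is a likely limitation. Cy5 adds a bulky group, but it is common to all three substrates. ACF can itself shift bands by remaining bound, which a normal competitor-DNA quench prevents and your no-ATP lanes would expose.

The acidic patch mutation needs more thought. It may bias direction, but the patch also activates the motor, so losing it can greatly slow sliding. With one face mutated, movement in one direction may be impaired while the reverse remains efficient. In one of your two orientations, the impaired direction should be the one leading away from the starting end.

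You also have 40 nM nucleosomes sharing that 10 nM ACF, so only a minority can be moving at once. Would thirty minutes reveal a slow step? The orientation that struggles to leave its end might need much longer. The other should reach the centre readily but, with its return stroke weakened, may creep onward as the flank ahead shortens. Either could give matching lanes at 60 and 90 minutes while unfinished, and the second would look just like wild type.

That argues for more time and more enzyme, without saying how much. The scale has had to be measured, rests on limited data and is only approximate: with limiting Drosophila ACF, a centred asymmetric nucleosome can take overnight to several days to shift toward an end.

Extend the course to about 17, 48 and 90 hours, no-ATP controls included, and add a parallel reaction with 100 nM ACF. An early central plateau may be temporary, so call a position final only when the late lanes match each other and the excess-enzyme result.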